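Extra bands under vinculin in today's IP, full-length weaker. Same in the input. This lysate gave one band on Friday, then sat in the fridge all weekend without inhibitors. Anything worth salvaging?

Probably not for anything quantitative. This looks like proteolysis over the weekend: the lysate was clean on Friday, and the extra bands are in the input, so the IP didn't create them. Vinculin is readily cut in its hinge, giving a head fragment of around 90 to 95 kDa.

Today's blot still shows that the antibody pulls down vinculin, but I wouldn't trust any co-IP result, since cleavage separates head from tail and changes what binds. Adding inhibitors now won't undo that. Anything frozen or boiled in sample buffer on Friday is worth keeping, the latter as an intact reference.

For the repeat:

- I'll make fresh lysate on ice, adding protease inhibitor cocktail and 1 mM PMSF just before use, plus 1 to 2 mM EDTA or EGTA against calpain if the interaction allows.
- I'll boil an input aliquot straight after clearing and do the IP that day, for 2 to 4 hours at 4 °C.
- Spare lysate gets snap frozen in single-use aliquots and stored at −80 °C.

Running fresh input beside the weekend lysate should confirm it. If the fresh one also shows fragments, I'll lyse some cells directly in hot SDS buffer to see whether the cleavage happens during extraction.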